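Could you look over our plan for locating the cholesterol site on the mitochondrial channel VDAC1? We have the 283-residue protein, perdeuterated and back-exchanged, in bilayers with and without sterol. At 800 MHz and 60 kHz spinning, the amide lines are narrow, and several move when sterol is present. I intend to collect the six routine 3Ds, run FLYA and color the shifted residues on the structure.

A map made that way could miss the site, because three quarters of the residues might remain unnamed. Overlapping amides make carbon matching ambiguous despite narrow lines.

Schedule the 4D pair (H)COCANH and (H)(CO)CACONH alongside your six, so that links rest on paired CO/CA shifts. If short trials look too weak, substitute the nitrogen-linking 3Ds (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Either may bring you to about half the sequence, with little gained from more spectra. That estimate is thinly supported, so compare FLYA runs on subsets, and verify each shifted residue before coloring it.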